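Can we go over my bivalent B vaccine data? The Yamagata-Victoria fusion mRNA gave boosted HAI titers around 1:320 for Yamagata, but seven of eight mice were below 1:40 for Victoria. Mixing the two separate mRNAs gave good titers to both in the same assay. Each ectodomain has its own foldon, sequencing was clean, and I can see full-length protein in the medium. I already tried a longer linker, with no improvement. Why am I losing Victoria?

Most likely because Victoria is second in the chain. It can lose immunogenicity behind another antigen, even with foldons and long linkers. Your mixture largely clears the antigen and assay, and the linker result argues against simple crowding.

I'd consider these causes, in order:

1. Victoria may need a free N-terminus to fold and trimerize. That mechanism is unproven, but full-length secretion doesn't exclude misfolding. Reversing the order may just move the defect to Yamagata, so give each B HA its own chain, directly after the signal peptide. Any influenza A HAs you add can go downstream.
2. The two HAs may be assembling with each other. They are closely related, tethered and carry identical foldons, which could favor mixed trimers or aggregates. Replacing one foldon with a different trimerization domain, such as a GCN4 zipper, may help in that case.
3. Victoria may be folded but losing the competition for B cells when linked. This becomes likely if the protein looks normal, and separate mRNAs are the simplest fix.

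Before using more mice, transfect the fusion, the reversed fusion and the mixture. Compare supernatants by ELISA with conformation-sensitive, lineage-specific head antibodies, normalized to protein amount, and run native PAGE or size exclusion. Weak Victoria binding with aggregates in both orders favors misassembly, while recovery on reversal points to position. You can start with the supernatant you already have.

Only immunize with a redesign that restores Victoria binding and preserves Yamagata. Otherwise, co-formulate the two separate mRNAs, which you already know work.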